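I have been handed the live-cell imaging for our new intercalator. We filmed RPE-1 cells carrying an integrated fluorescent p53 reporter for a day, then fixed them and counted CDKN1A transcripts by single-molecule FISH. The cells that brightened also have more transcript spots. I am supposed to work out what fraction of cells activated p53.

I cannot simply count bright cells. Intercalators that loosen nucleosomes, doxorubicin included, can switch on integrated reporters without p53, and at least one does so to native targets. Even cell-by-cell agreement could therefore reflect chromatin damage.

I will repeat both measurements in matched wild-type and p53-knockout cells, adding etoposide, which breaks DNA without evicting histones. It should light up only the wild type. If it does, losing our compound's response in the knockout means p53 dependence, while persistence means an independent component. Other labs' findings are mixed, so I must check our own cells.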